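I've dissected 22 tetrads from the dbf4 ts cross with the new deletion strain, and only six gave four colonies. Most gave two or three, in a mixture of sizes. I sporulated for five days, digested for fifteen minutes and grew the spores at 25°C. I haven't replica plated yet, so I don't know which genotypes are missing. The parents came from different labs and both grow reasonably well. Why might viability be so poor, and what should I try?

My best bet is that the deletion is synthetically lethal or very sick with your dbf4 allele. For two unlinked genes, a dead double mutant gives tetrads with four, three and two colonies in a 1:4:1 ratio, so you'd expect only about four complete tetrads out of 22.

Replica plate now for the deletion marker and for temperature sensitivity at 37°C, with a 25°C copy and both parents as controls. Photograph the plates first so you can match size to genotype, then infer the missing spores from 2:2 segregation. The pattern should separate these causes:

1. With a genetic interaction, the dead or tiny spores are the doubles, and the complete tetrads are parental ditypes unless they contain a tiny double. Give the plates a few more days, and try germinating at 22 to 23°C, since 25°C may already be marginal.

2. With a background difference or an aneuploid parent, deaths include wild-type spores and healthy doubles turn up. Cross each parent to a wild type from your lab to find the culprit, then backcross it three or four times or remake the deletion in the dbf4 background.

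3. If most dead spores carry dbf4 regardless of the deletion, the allele itself germinates poorly. Use the lower temperature and fresh YPD.

4. Dissection damage also kills regardless of genotype, but would affect a wild-type diploid dissected alongside. Five days and fifteen minutes are both ordinary, so I'd only shorten the digest if that control is poor.

Look at the empty positions under the dissecting microscope before replica plating. Microcolonies of large-budded cells would fit a replication defect, whereas single undivided spores suggest damage or failed germination.

If the doubles are missing, dissect another 20 to 40 tetrads. Then put DBF4 on a URA3 CEN plasmid into the diploid and dissect again. Doubles that live with the plasmid but fail on 5-FOA at 25°C, while both singles grow, confirm the lethality. A rare surviving double may carry a suppressor, so backcross it and, if you can, blot for restored Dbf4 beside the single mutant before trusting its growth.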